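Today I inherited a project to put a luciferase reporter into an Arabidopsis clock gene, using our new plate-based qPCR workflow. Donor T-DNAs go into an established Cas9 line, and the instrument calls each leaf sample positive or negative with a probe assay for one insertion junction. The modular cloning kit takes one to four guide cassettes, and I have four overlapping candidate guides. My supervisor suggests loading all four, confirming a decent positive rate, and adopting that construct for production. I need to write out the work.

A quick reading of those plates could approve a construct that makes very few correct reporters. The probe sees one junction, whatever happened to the rest of the allele. If one guide already targets well, adding others or repeating it may bring no more cutting and can lower precise yield severalfold while junction calls stay high. Changing the instrument does not remove that problem.

First, I will rank the guides individually in our Cas9 line, measuring indels in about twenty transformants each. Performance in an all-in-one vector would not settle it.

Second, I will assemble the donor with a single cassette of the top guide, with no backup guide.

Third, I will use qPCR only to pick candidates. Each candidate gets a PCR with primers beyond both homology arms, and only the correct full-length allele counts as precise. I will report both rates, each divided by all transformants screened.

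Fourth, I will decide from the precise rate. A few percent means this construct goes into production. If it is poor, perhaps half a percent, I will try the second-ranked guide alone, and either three copies of the best or all four guides. The original will run alongside them. Those rates are landmarks rather than cutoffs.

Fifth, I will plan on 3/p plants for a 95% chance of at least one event. A precise rate of 2% would mean 150.

Sixth, any larger construct has to show that it raised indels and precise yield. I will use Fisher's exact test on precise counts, or a trend test across cassette numbers, remembering that a handful of events ranks constructs poorly.

This is a working rule with a narrow basis, an unproven mechanism and mixed results between labs. My side-by-side comparison is how I will find out whether it applies to this gene.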